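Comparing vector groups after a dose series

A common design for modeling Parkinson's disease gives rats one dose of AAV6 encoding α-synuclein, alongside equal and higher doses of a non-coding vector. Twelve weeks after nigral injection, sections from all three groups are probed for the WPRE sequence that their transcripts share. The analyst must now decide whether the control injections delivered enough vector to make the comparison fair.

Predict faint, punctate signal from the non-coding vector and stronger, cell-filling signal from the coding one, even where the control dose is higher and α-synuclein destroys neurons. Density reflects RNA handling as well as delivery, so it can make sound controls appear underdosed. Instead, outline the territory containing labeled cells, including those with isolated puncta, and calculate the fraction of the nigra it covers. For quantitative confirmation, assay tissue vector DNA before neurons degenerate. Because supporting evidence is sparse, check that your higher control dose labels a wider territory.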